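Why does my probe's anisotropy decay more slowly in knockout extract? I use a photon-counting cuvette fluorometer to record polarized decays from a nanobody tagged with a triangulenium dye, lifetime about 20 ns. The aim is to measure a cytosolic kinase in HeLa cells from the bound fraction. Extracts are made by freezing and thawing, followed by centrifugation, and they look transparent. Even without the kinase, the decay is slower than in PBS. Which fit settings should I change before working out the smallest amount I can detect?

Most people would first gate out early photons, recheck the G factor or add a slow component to the fit. None of these helps the probe tumble faster if the extract really is slowing it down. Your first suspect should be dissolved DNA and RNA, which stay in a transparent supernatant. Long strands thicken the solution and may bind your cationic dye. A 20 ns dye reports that slowing just as readily in a decay as in a steady-state reading, so it can be mistaken for bound kinase.

Remake the extract with three freeze-thaw cycles in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Add a Benzonase-type enzyme, which needs that magnesium to degrade both nucleic acids. Try 90 minutes at 37 °C for 50 million cells per mL. Centrifuge for 20 minutes at 20,000 × g and 4 °C, then give the supernatant 10 minutes with probe before recording.

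Next, put an irrelevant nanobody bearing the same dye into three cuvettes, holding buffer, digested extract and extract warmed without enzyme. If digestion moves the decay toward the buffer curve, extend it or add enzyme until nothing more changes. Call that difference nuclease-sensitive background, since it does not prove that viscosity was responsible. Blot for the kinase to make sure it is still whole and soluble, and lower the digestion temperature if necessary. If a gap persists, examine extract without probe for scatter and autofluorescence, and then look for nonspecific binding.

For quantification, compute steady-state anisotropy from the integrated polarized decays and subtract the value for a matching control-nanobody aliquot. This removes leftover offset, although only digestion can win back the lost range. Build a subsaturating standard curve with recombinant kinase in equally digested knockout extract, adding knockout extract to equalize total lysate in every cuvette. Your detection limit is 3.3 times the standard deviation of digested, kinase-free blanks, divided by the slope.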